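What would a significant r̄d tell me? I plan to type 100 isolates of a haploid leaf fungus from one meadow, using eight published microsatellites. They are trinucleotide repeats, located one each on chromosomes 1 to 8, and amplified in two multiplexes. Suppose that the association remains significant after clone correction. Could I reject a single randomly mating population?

The test shuffles each marker on its own, so ask whether meiosis can do likewise. Markers that are physically joined stay associated despite sex, and inflate the index. That is the trouble with the *Lecanosticta acicola* panel, where MD11 falls within MD1 and MD6 overlaps MD10, and one of each pair has to go before testing.

For that to happen, though, two markers must share a chromosome. Yours occupy eight different ones and assort independently.

So yes, you could reject it, although r̄d alone won't distinguish clonality from mixed lineages or recent admixture. Keep all eight markers, clone-correct as planned, and run `ia` with 999 permutations.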